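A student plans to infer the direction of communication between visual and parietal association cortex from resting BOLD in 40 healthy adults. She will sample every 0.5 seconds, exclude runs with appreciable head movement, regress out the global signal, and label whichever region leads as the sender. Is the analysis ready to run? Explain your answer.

Model answer: Motion is the obvious concern, but the affected runs will be excluded. The weaker link is that the order of two events is inferred from the order of their delayed consequences. That inference can fail whenever the delays differ by more than the interval sought.

Neural latencies are typically fractions of a second, while vascular response timing varies by seconds. Primary cortex tends to respond early, so visual cortex could be labeled the sender even with simultaneous activity.

The analysis is not ready. Cortical BOLD lags most likely reflect local hemodynamic response timing more than anything traveling, including blood. A synchronous trigger can yield a similar pattern, and network signals carry it too, so global regression is insufficient. Since published results are mixed, she should check her own data by correlating a wide-field checkerboard lag map with the resting one over activated voxels. She should then correct regional timing, approximated by lags against the gray matter mean before regression, and only afterward assess which region leads.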